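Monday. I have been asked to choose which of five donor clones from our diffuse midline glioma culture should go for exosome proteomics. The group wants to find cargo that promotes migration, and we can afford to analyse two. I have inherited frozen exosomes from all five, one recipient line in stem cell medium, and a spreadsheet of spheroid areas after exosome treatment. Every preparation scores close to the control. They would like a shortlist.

I could sort the spreadsheet, but I might be spending our budget on noise. These recipients make exosomes themselves and are bathed in growth factors. If that already saturates migration, potent and useless preparations will score alike. Before choosing, I need to cut the recipients' supply and see which preparations replace it.

First I will titrate GW4869 around 10–20 µM, following viability for a full week and counting vesicles released per cell. I expect only a partial fall. If every tolerated dose leaves secretion intact, I cannot rank anything this way.

Each run then needs vehicle with plain liposomes (A) and inhibitor with liposomes (C). Each donor needs its exosomes tested with vehicle (B) and with inhibitor (D). DMSO must match everywhere, and the inhibitor stays in. After checking that the stocks came from untreated cells, I will add 10 µg/mL exosomal protein at plating and every 48 hours, take daily images for up to seven days, and express areas relative to time zero.

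The shortlist should rest on D − C. Provided A − C is convincingly positive, I can also give the share recovered, (D − C)/(A − C). Testing (D − C) − (B − A) over independent runs will tell me whether suppression revealed something that addition missed.

Would any exosome do? That matters greatly for a cargo search, so I will include equal amounts of the recipients' own under inhibition. If those rescue just as well, I have no grounds to call a donor special.

I also want a mock isolate from cell-free medium, proliferation measurements and some wells with less growth factor, although these checks are unvalidated here. Should nothing rescue, the drug could be slowing cells through other ceramide effects, and RAB27A knockdown would help me tell.

The evidence behind this plan is slim, and saturation is only my working explanation. My recommendation will say that any selected exosomes support migration when secretion is reduced, and will claim no more.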